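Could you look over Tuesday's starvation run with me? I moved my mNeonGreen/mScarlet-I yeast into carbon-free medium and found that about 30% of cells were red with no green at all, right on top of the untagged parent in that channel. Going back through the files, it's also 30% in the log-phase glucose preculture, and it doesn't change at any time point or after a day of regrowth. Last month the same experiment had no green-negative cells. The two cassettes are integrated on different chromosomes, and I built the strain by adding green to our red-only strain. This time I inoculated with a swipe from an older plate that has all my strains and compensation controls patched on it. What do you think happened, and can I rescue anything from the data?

Your swipe almost certainly picked up the red-only strain along with the dual-color one. That explains normal red with no green, the 30% before starvation, and its stability afterward. Loss of the green cassette within the patch is possible but much less likely.

You can remove those cells from the data:

1. Gate on red singlets, then split them by green using the parent control.
2. Check that the populations stay separate at every time point. Your constant 30% suggests they do.
3. Recalculate everything from the double positives and compare with last month. If they agree, keep the run and note the mixed inoculum. Any bulk green measurements need repeating.
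4. Treat starved green/red ratios cautiously in both runs. Carbon starvation strongly acidifies some cells, dimming mNeonGreen while mScarlet-I stays bright, so the ratio can split without any expression difference.

Before the next run:

1. Streak the dual-color strain from the freezer and start from single colonies.
2. Check both colors in the preculture before starving it.
3. Keep compensation controls on a separate plate, and inspect Tuesday's control files for mixing too.
4. Starve constitutive controls for both colors. If only green splits, make mScarlet-I your reporter, revalidate it and divide by forward scatter.

If you want confirmation of the mix-up, streak out the leftover culture and test a few red-only colonies by PCR across the green integration site. An untouched locus points to the red-only strain, unless your cassette integrated with flanking repeats and can loop out cleanly. If negatives return from verified single colonies, rebuild it without repeats.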